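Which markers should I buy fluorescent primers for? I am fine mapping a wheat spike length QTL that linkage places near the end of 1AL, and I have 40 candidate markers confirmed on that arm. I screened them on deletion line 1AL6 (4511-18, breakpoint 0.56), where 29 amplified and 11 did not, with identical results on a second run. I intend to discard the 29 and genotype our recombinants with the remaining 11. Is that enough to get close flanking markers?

Your shortlist rests entirely on 1AL6, which retains some markers from the distal 0.61–1.00 bin despite its nominal breakpoint. PCR detects those sequences wherever they survive, so the 29 you plan to discard could include your closest flanking markers. Repeating the run cannot reveal that.

Before ordering, score all 40 on 1AL3 (0.61) and 1AL1 (0.17), along with several known distal markers spread along the arm. Check that losses are nested, meaning that anything absent from 1AL3 is also absent from 1AL1. Markers absent from both are your distal candidates, whatever 1AL6 shows. Presence in 1AL3 alone means 0.17–0.61, and presence in both means centromere–0.17. Then use linkage to choose the closest markers.

If you cannot get those lines, label the 29 "1AL, bin unresolved" and keep them until linkage places them. Absence supports a distal position for the other 11, but they need not form a contiguous block.

The evidence on 1AL6 is thin, and neither the error rate nor the behavior of other seed lots is established. Running it beside 1AL3 will test yours.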